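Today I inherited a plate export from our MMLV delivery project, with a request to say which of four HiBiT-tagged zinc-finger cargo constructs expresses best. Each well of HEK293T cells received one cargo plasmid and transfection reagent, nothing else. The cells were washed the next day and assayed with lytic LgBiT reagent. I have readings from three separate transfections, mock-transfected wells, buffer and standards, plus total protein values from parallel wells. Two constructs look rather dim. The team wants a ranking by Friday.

I will subtract the mock-transfected lysate reading from each construct's reading, since that control contains the same cells and reagents without the tag.

Does it miss anything that could explain the dim constructs? If these were harvested MMLV/VSV-G particles, I would worry, because those can light up the lytic assay with no HiBiT present. A particle-free blank would hide that contribution, and I would need untagged particles matched by p30. But these cells got cargo plasmid alone. Nobody supplied Gag-Pol or envelope, so there are no such particles to account for, and the mock wells are the right comparison.

That leaves a routine analysis. I will check against the standards that the readings are in the linear range, and call a construct detected if its net signal exceeds three standard deviations of the mocks. Then I will divide net signal by total protein and rank the means, showing the spread across transfections. Constructs that I cannot distinguish will be listed as tied. I have everything I need to send the expression ranking by Friday.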